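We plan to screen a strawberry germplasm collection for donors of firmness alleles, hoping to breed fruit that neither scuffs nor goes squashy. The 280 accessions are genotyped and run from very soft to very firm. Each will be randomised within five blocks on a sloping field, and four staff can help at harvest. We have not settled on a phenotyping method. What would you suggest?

Many would worry first about the slope, but your randomised blocks provide for that.

I would look harder at your goal, which puts two properties under one name. Whenever distinct components feed a single measurement, a large difference in one looks small, and opposite differences can vanish altogether. Microbiologists meet this when they total the stained biofilm in a well: the bottom layer may respond to a treatment while a thick band at the waterline keeps the sum almost unchanged.

For you, scuffing concerns skin and squashiness concerns flesh. A non-destructive compression tester, the tempting choice, presses on both. An accession with excellent skin over soft flesh could look ordinary, and you would pass over a useful donor. Nobody has established that this is why compression can lose genetic signal, and the evidence for the loss is narrow, but trained hands can do much better.

So bring your four staff together and agree on two nine-point scales: very fragile to very strong for skin, judged by rubbing, and very soft to very firm for flesh, judged by squeezing. Assess three ripe primary or secondary berries per plot on the day they are picked. Analyse the scales separately, correcting for person and date. If you also try a tester, use it before handling, and let it replace the scores only if it matches their heritability and predictive ability in your collection.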